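Can the opening minutes of an experiment decide what appears hours later? Activating spinal astrocytes makes awake male rats oversensitive to touch, but activation under anesthesia can leave no such effect after waking. Early sensory input is probably required.

Whenever an effect needs an accompanying cue, a protocol that excludes the cue can yield a very reproducible negative.

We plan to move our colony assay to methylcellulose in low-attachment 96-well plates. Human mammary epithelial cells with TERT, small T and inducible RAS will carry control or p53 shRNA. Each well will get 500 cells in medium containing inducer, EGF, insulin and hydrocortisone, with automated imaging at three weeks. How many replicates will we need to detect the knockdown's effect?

These cells enjoy full support from the outset, and replication cannot recover an effect whose trigger is missing. Supplements may shield them from the stress that engages p53, much as anesthesia shields rats from sensation. We could end up confidently calling p53 unimportant. Here, however, providing the cue means taking something away.

In agar, continuous EGF, insulin and hydrocortisone can let p53-intact cells form colonies, and a three-day delay uncovers the dependence. Whether methylcellulose behaves alike needs checking before the experiment is sized.

1. Pilot both lines with continuous and delayed supplements, including uninduced wells.
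2. For the delay, wash the cells and plate with inducer but without the three supplements.
3. Restore all three on day 3, keeping volumes identical.
4. Look for few control colonies and many knockdown colonies. If neither line grows, check viability and shorten the delay.
5. Calculate biological replicate numbers from the difference and variability under the better schedule.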